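"No mites, eggs or droppings" is easily misread as "no evidence of scabies". But scraping skin cuts mites apart, and hatching breaks eggshells. A microscopist looking for whole specimens can scan the entire slide and dismiss those pieces as debris.

I also read about an antiserum against a protein's tail that stops detecting it once a tag is attached there, possibly because binding needs a free end. The empty blot mimics depletion. The mechanisms differ, but each target has stopped matching what its detector looks for.

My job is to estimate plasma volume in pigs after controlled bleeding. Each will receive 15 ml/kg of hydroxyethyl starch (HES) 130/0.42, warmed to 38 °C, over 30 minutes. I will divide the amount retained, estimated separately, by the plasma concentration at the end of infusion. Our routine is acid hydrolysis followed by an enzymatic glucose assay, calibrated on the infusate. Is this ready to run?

I would be calibrating a narrow detector on fresh material and applying it to processed material, where anything unrecognisable goes uncounted. Unsubstituted glucose corresponds to the whole mite or untagged protein, and hydroxyethylated glucose to what gets overlooked. One difference is that my standard already contains the invisible form, so what matters is whether its proportion changes. It rises, probably because lightly substituted chains are broken down and cleared first. My denominator would be low, and the pigs would seem to have more plasma than they do.

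Prompt sampling will not rescue this. With this starch in pigs, most of the rise occurs during the 30-minute infusion itself. I should expect total-glucose results roughly 15–30% above enzymatic ones from the first sample through four hours. Bleeding might alter the size, so I will not apply a fixed correction. I will add o-toluidine, which measures both forms, on the same hydrolysates and identically processed standards, and divide by that concentration.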